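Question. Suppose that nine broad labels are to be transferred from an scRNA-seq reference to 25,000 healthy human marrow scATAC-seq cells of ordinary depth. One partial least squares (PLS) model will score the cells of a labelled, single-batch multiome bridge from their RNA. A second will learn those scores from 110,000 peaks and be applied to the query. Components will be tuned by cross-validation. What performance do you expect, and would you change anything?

Model answer. The second model depends on predictors that are each rarely observed. Where detection is largely a matter of luck, summing related predictors can gain more in stability than it costs in resolution.

Here most peaks will be zero in any cell, so expect more misclassification than necessary. Although a bridge permits unshared features, gene activity scores tend to beat peaks in marrow. Reduced sparsity is the probable, but untested, reason.

Replace the peaks with fragment counts over the gene body plus 2 kb upstream, processed identically in bridge and query. Fit the second model to the continuous bridge scores, rescale its query predictions, and assign each cell its highest-scoring label. Compare both inputs on held-out bridge cells by mean per-type error, remembering that a single batch cannot reveal batch effects.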